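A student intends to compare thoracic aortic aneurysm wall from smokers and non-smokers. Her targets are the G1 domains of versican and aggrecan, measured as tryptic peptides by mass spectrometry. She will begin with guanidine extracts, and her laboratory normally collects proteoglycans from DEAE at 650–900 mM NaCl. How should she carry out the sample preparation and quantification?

**1. What is wrong with the usual practice of digesting only the high-salt material?**

In aneurysmal human aorta, it gives less G1 signal than unfractionated extract, despite being enriched for proteoglycans. Cleaved versican G1 is separated from it on the column, and the same is probably true of aggrecan. If smokers had more cleavage, they could wrongly appear to have less G1.

**2. What should she prepare instead?**

She should dialyse each extract against 20 mM HEPES, 150 mM NaCl, pH 7.5, and keep an aliquot off the column. After deglycosylation, she should digest that aliquot with trypsin at 1:10 enzyme to protein, overnight at 37 °C. This sacrifices enrichment but includes extractable G1 from both fragments and large molecules.

**3. How should she summarise the peptides?**

She should compare intensities in 50-residue bins and give domain values as well as protein totals, because totals can mask a change confined to G1. Her conclusion about smokers and non-smokers should rest on the G1 values from the unfractionated aliquots.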